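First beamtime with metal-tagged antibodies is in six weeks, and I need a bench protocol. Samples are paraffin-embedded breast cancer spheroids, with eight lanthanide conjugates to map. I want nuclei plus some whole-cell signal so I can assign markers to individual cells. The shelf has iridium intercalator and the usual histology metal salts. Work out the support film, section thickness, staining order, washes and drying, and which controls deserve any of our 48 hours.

I'd use 4 µm sections on silicon nitride, iridium for nuclei, and sulfur plus scatter for cell bodies. Send the beamline scientist your metal list now, because neighboring lanthanide lines overlap each other and endogenous iron.

- Mount on poly-L-lysine-coated windows, 500 nm to 1 µm thick, and bake at 60 °C for an hour. Practice on spares, and fall back on thin Kapton if they break.
- Dewax in xylene, rehydrate, and retrieve at pH 9 and 95 °C for 20 to 30 minutes without boiling.
- Block in 3% BSA for 45 minutes, then apply antibodies overnight at 4 °C, starting around 5 µg/mL.
- Wash three times for five minutes in TBS, then apply 0.5 to 2 µM iridium for 30 minutes.
- Wash again, dip twice in ultrapure water, wick from the edge and air dry. Photograph each window and store it with desiccant.

For stronger cell bodies, try 0.01% phosphotungstic acid for a few minutes after iridium on a duplicate, fixing the antibodies with glutaraldehyde first. Tungsten can swamp weak signals, including ytterbium and lutetium, so check its spectrum before committing. Avoid silver nitrate, which precipitates with chloride and, even when dilute, can form flakes with iridium that could be mistaken for nuclei. No general stain reliably separates tightly packed cells, so include E-cadherin or another membrane marker among your eight if possible.

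Excite at about 12 keV to reach iridium, use helium for sulfur, and fit full spectra. At 0.5 µm steps and 50 ms dwell, a 100 µm square takes about 35 minutes, but a 300 µm square takes five hours, so survey coarsely first.

Give controls about six hours, covering a blank window, an unstained section, a counterstain-only section, dried spots of each conjugate, a thin-film standard and, ideally, a marker-negative spheroid. Validate antibodies beforehand by immunofluorescence or IMC. Scan your weakest marker early, since it sets the dwell time.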